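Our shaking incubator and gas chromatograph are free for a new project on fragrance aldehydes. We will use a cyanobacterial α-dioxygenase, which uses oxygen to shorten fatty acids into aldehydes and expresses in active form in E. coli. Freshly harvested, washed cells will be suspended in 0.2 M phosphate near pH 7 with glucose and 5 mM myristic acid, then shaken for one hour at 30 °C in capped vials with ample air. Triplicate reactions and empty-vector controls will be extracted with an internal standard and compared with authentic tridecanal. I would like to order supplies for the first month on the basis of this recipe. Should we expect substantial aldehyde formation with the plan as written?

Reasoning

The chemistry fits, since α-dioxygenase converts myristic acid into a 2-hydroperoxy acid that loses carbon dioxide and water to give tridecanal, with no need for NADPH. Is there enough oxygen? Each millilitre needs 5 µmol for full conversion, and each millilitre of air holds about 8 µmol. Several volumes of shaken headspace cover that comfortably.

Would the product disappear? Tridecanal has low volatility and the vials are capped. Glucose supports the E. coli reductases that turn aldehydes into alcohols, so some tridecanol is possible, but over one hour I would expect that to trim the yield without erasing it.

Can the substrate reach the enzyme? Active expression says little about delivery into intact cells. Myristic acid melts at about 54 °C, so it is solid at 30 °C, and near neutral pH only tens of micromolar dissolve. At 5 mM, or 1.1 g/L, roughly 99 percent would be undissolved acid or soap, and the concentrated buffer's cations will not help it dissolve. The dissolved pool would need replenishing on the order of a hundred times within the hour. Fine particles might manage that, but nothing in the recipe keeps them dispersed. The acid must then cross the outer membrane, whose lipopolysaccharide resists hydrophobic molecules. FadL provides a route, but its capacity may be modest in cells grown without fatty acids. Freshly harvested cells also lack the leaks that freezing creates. But do I need all of it delivered? A hundred replenishments is the demand for complete conversion. Even a fifth of that would give 1 mM tridecanal, about 200 mg/L, which is a large peak on a gas chromatograph. Shaking keeps particles and cells mixed, the acid partitions into membranes, and consumption inside maintains the gradient. Delivery might cap the yield, but these figures do not show that it would be poor.

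Could the concentrated buffer harm the enzyme itself? The cells are fresh and intact, so the enzyme works in cytoplasm, whose pH and phosphate they regulate, and should be sheltered from the 0.2 M outside. The recipe alone cannot tell me the actual rate. There is experimental evidence, though limited, that these enzymes can lose activity in phosphate once purified, while whole cells convert fatty acids in this buffer.

Yes, I am fairly confident of clear tridecanal formation above the empty-vector control, though conversion may be incomplete. Order the month's supplies and run the recipe as written.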